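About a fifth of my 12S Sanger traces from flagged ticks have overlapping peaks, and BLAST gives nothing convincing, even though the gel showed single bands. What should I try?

You most likely have mixed templates, usually human DNA alongside scarce host DNA, and sometimes two real hosts. Their 12S products are nearly the same size, so they run as one band.

Look at the traces first. Double peaks at scattered positions, or a read that collapses after an indel, suggest a mixture. Align these against human and likely host sequences and see whether the second peaks match human. If so, repeat the PCR with a human blocking primer at five to ten times the primer concentration, and sequence any positive blanks.

If traces are messy from the start, suspect leftover primers, dimers or a coamplified tick product. Repeat the cleanup or gel purify, sequence both directions, and try annealing 2 to 4 °C higher. Weak peaks throughout usually just mean too little template, so concentrate the product.

For those still mixed, clone and sequence eight to twelve colonies each, or use amplicon sequencing if you have more than a dozen or so. Your existing products will do. Host-specific PCR is cheaper if there are only a few candidates. In adults of three-host ticks such as Ixodes ricinus, two hosts may be the larval and nymphal meals, since host DNA can survive both molts. How often is uncertain, so confirm both with a fresh PCR and clean blanks before keeping them.

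Trim primers and poor ends before searching, and use blastn rather than megablast for short reads. For future extractions, wash ticks briefly in 0.5% hypochlorite and rinse well to reduce handling DNA.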